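A label names one ingredient, but an experiment responds to everything the manufacturer left in. I met this twice in today's reading.

Commercial green tea extract can turn the water in margarine far more acidic than its antioxidants, the catechins, would suggest. Most of the powder is something else, possibly including acid added to keep them stable.

Likewise, one brand of pentobarbital used to euthanise rats leaves the lining of their arteries almost unresponsive to flow, while another at the same dose spares it. The additives may be responsible. In both cases, the product does something its name doesn't predict.

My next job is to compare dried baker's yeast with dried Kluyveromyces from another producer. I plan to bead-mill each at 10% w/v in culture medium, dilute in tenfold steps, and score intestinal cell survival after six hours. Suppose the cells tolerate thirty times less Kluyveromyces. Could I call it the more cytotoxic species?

Here too, changing the name also changes the factory, so processing leftovers could pass for biology. The yeast corresponds to the catechins or the barbiturate, and dried-on fermentation liquor to the suspected additives. I could condemn a species for its producer's harvesting habits.

Unlike an additive in a drug solution, though, this residue might rinse away. With dried microalgae, much of the apparent toxicity can be washed off, possibly as growth-medium salts. For yeast that is only a suspicion, so I'll test it.

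Before milling, I'll wash each powder twice at 10% w/v in isotonic medium, pelleting gently and saving the liquid. Then I'll titrate washed extract, unwashed extract and washes at matching powder-equivalent doses. Toxic washes and a shrinking gap would point to removable material, though I'll compare protein across the fractions in case the yeast has simply leaked.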